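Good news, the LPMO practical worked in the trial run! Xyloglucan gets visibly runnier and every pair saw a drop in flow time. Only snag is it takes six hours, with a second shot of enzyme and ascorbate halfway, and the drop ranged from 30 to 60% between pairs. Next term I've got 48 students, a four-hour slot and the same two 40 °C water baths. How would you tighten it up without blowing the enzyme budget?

I'd replace the second enzyme shot with small additions of hydrogen peroxide. With ascorbate alone, the LPMO is mostly waiting for peroxide to form, so supplying it can speed things up severalfold without extra protein.

Start with your usual first enzyme dose and 1 mM fresh ascorbate, then add 20 µM peroxide every ten minutes for an hour. That is 20 µL of a 10 mM stock per 10 mL reaction, and pharmacy 3% peroxide diluted 1 in 90 that morning is close enough. Have students add it last and mix immediately, because excess peroxide kills the enzyme. Pilot 10, 20 and 50 µM doses, alongside a no-enzyme control, since ascorbate and peroxide can thin xyloglucan by themselves. Choose the lowest dose that gives a clear drop within 90 minutes, then see whether half the enzyme will do.

The spread probably comes mostly from uneven xyloglucan, measuring temperature and pipetting. Hydrate one batch the day before, spin out any lumps, and dispense it by weight. Dilute the enzyme on the day so that students pipette at least 100 µL. Each pair should use the same viscometer or pipette throughout, time it with buffer, and take triplicate readings at a consistent temperature. Subtracting the buffer time before calculating the percentage drop makes pairs more comparable.

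With 24 pairs running a reaction and a control each, you need rack space for 24 tubes per bath. Prewarm the tubes, check both baths with one thermometer, and stagger the starts. Allow 45 minutes for briefing and baselines, 90 for the reaction and 45 for cooling and final readings, leaving an hour spare. A beaker of room-temperature water on each bench makes cooling quick and consistent.

If peroxide doesn't help in the pilot, halve the reaction volume and put both enzyme shots in at the start, timing flow through a 1 mL pipette. That gives four times the starting concentration for the same budget.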